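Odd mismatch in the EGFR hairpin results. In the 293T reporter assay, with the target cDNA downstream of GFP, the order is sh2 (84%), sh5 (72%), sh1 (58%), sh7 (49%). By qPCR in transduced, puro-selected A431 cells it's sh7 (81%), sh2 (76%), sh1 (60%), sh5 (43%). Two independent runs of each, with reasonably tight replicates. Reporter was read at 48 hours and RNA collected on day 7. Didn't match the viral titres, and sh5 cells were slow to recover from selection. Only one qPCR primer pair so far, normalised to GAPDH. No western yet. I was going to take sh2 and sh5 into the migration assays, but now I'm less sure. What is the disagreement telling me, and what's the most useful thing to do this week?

My best bet is that unequal viral dose is holding back sh5 in A431, while the reporter may be underselling sh7. Only those two really move, and slow recovery suggests sh5 had a low titre. Full-length EGFR makes an insert of over 3.5 kb, and long inserts can understate knockdown, especially at sites far from GFP. Keep sh2, provisionally pair it with sh7, and hold sh5 back.

Alternatively, sh7 may simply have had a high titre. And sh5 may be toxic, or strong EGFR loss may slow these cells, so that weak expressers take over by day 7. Either would also confound migration. Less likely, your single qPCR assay is misleading.

Map the four sites today. If sh7 lies far from GFP, position is plausible but unproven. Retesting it on a 400 to 650 bp fragment directly after GFP would check that, but needn't delay your choice.

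This week, transduce with all four and a non-targeting control across a threefold virus dilution series, with and without puro. Compare cultures with about 30% survival, collecting RNA and protein on days 4 and 7, and blot for total EGFR. Meanwhile, blot your existing lines and rerun the cDNA with a second primer pair and another reference gene.

If sh5 catches up at matched dose, it was titre. If knockdown fades, silenced cells are being lost, and an inducible vector is the fallback. Poor growth with little EGFR loss suggests off-target toxicity. If the mismatch persists in healthy cells, trust the A431 protein result.

Take the best two by western, with sh1 in reserve, and keep migration assays under 24 hours to limit proliferation effects.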